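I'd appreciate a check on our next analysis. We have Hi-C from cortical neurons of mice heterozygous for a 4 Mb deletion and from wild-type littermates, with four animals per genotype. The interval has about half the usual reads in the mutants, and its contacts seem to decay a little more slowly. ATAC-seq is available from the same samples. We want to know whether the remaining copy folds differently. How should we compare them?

Copy loss needs a special structural control when the missing homolog would otherwise lie paired along its partner, as in fly somatic cells. There, the lone fibre may become more flexible and refold. Your neurons are from mice, whose homologs normally occupy separate territories. Each wild-type copy already folds by itself, so the ordinary coverage-matched comparison is appropriate.

1. Take raw cis counts with both ends inside the interval and downsample them to the same total in every animal.
2. Balance all the matrices identically, excluding the first two diagonals.
3. Calculate median contact frequency at each separation and fit a log-log slope over a shared linear range.
4. Compare slopes between genotypes, using animals as replicates. Repeat this for several intact regions of similar size to see how much slopes ordinarily vary.

If the difference persists and exceeds that background, report altered folding of the remaining copy, then look for accompanying accessibility changes in your ATAC-seq. If it disappears, unequal depth or noise is the likely explanation. You have no need to simulate homolog pairing.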